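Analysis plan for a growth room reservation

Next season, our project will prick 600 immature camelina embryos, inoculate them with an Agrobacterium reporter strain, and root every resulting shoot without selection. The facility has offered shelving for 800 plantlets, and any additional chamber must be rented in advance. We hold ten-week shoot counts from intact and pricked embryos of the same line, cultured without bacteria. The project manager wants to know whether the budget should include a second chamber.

The rental decision depends chiefly on shoots per embryo, and our existing counts cannot set a ceiling on it. Although inoculation alone appears to change little, it can raise the output of pricked camelina embryos two- to threefold. Discounting our counts for infection would deepen any shortage of space.

1. We will first measure yield under pricking plus inoculation. Untreated, pricked-only, inoculated-only, and pricked, mock-inoculated groups will accompany it. Each will have at least three dishes of 20 mid-walking-stick embryos (1.2–1.6 mm), pre-cultured for three days.
2. Wounding will consist of three to five hypocotyl pricks with a 0.3 mm needle. Inoculation will follow immediately at OD600 0.3–0.6 with 150 µM acetosyringone, using three minutes at 450 mbar, slow release, a twelve-minute wait, and blotting.
3. After 48 hours of dark co-cultivation at 21°C, cultures will spend four weeks in initiation, two in elongation, and four in rooting, all with 150 mg/L Timentin and without hygromycin.
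4. We will analyze adventitious shoots per starting embryo by dish. The interaction will be calculated as (combined − pricked only) − (inoculated only − untreated).
5. Required capacity will equal 600 times the combined treatment's mean. We will recommend renting if the upper confidence limit exceeds 800 plantlets.
6. If the budget closes first, we will assume about three shoots per embryo. That implies 1,800 places, so the second chamber will be included provisionally.
7. We will recount the main batch during elongation before confirming shelves and pouring rooting medium.

Support for the increase is preliminary, and our line or strain may show no gain or even a loss. Our measured yield will therefore replace the allowance, while the mock group will indicate whether handling and media contribute. If the project adopts selection, we will estimate its space needs separately without this multiplier.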